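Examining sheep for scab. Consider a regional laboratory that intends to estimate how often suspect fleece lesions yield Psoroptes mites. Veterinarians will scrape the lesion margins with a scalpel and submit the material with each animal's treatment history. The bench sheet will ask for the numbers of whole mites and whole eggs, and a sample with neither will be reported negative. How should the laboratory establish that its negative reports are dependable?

A count of whole organisms omits any sample in which only pieces remain. In human scabies, fragments without an intact mite or egg characterise roughly a third of blade scrapings with mite material, and appear to result from cutting and hatching. Psoroptes is a larger, surface-living mite, so that fraction is a reason to check sheep samples rather than an estimate for them. The bench sheet would nevertheless call a fragment-only slide negative after even the most thorough search.

First, define the findings before reading, and accept fragments as positive for mite material. Record these categories separately:

- Whole mites show the mouthparts and most of the body in one field.
- Whole eggs have complete shells.
- Mite fragments include mouthparts, legs, body pieces and recognisable bristles.
- Eggshell fragments include joined halves, single halves, slivers and scraps.
- Fecal pellets, where the laboratory can identify them, count only in piles.

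Second, refer slivers and scraps to another reader, as they resemble artefacts. Rejecting a doubtful scrap does not require rejecting a clear leg or shell half.

Third, test whether the extra categories earn their place, since experienced staff sometimes count recognisable parts already. Retain consecutive slides until routine reading has given about 30 to 50 positives. A second microscopist, without access to the reports, lists all features on all slides, including the negatives. The quantity of interest is the number of routine negatives with fragments agreed by two readers.

Fourth, tabulate dipped or injected sheep separately, because remains alone are not proof of living mites. Quote any earlier whole-specimen totals as minimum numbers of slides with mite material, and leave them uncorrected.

Where the rereading finds no agreed fragments among the negatives, the laboratory keeps its sheet. Where it finds some, the laboratory adds the fragment categories and issues two rates, one including and one excluding them.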